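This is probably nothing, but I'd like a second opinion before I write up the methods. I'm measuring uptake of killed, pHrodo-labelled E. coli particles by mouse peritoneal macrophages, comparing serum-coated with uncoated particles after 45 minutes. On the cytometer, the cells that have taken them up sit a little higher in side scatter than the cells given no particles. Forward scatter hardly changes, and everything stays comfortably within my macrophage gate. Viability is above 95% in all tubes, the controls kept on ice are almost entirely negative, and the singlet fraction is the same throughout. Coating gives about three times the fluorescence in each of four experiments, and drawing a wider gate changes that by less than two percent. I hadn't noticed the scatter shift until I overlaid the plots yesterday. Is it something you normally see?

Yes, that's normal. Side scatter reflects internal complexity, so macrophages containing particles and phagosomes usually sit a little higher. Forward scatter tracks size more closely and often barely moves after a meal of something as small as E. coli.

Your controls cover the things that would matter. The cells are viable, the steady singlet fraction argues against clumping, and the negative ice controls support active uptake. Most usefully, widening the gate changes a reproducible threefold effect by less than two percent, so the shift isn't biasing your comparison.

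Go ahead and write it up with the existing gate. In the methods, give the gating sequence, particle dose, serum treatment and ice control, and say whether you report median fluorescence or percentage positive. The scatter shift needs no further experiments.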